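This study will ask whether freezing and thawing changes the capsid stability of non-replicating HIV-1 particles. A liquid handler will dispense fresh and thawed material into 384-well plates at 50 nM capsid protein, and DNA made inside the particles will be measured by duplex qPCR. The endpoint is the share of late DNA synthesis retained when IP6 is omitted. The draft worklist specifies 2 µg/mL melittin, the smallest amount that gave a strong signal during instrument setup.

The melittin dose will be chosen by IP6 dependence before any samples are compared. A strong signal is insufficient because DNA synthesis can need less melittin than IP6 dependence does. Below about 2.5 µg/mL at this input, late products may form without added IP6, possibly because residual membrane supports the core. Both groups could then appear stable regardless of their capsids.

1. Reactions will contain 50 nM capsid protein, 50 mM Tris at pH 7.5, 100 mM NaCl, 1 mg/mL albumin, 5–8 µM of each dNTP, and 1.65 mM total ribonucleotides with equimolar magnesium. One master mix will be used throughout.

2. Fresh particles will receive 1, 2.5, 5, 10 or 20 µg/mL melittin, each with and without 40 µM IP6. Separate controls will omit melittin or dNTPs.

3. Early and late DNA will be measured after 16 hours at 37°C.

4. At each dose, we will calculate R = late copies with IP6 / late copies without IP6. If the denominator is at the no-dNTP background, R will be reported as a lower bound.

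5. We will select a dose on the high plateau of R that preserves strong supplemented yield. The provisional choice is 10 µg/mL.

6. Fresh and thawed material will be compared at that dose, with 1/R as the share retained.

7. If either group makes late DNA without IP6, we will first confirm that the signal requires dNTPs, excluding plasmid carryover, and then raise melittin. A fall confined to wells lacking IP6 will be read as insufficient membrane disruption, and the working dose will be revised.

Support for the low-dose effect is only qualitative, and the membrane explanation is unproven. We will therefore repeat the titration whenever the melittin lot, particle concentration or purification procedure changes.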